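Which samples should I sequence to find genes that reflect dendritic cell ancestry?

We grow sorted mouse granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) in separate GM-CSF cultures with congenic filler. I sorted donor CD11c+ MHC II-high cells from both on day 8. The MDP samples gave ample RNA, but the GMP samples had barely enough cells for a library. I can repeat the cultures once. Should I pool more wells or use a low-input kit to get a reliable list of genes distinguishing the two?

Best answer: Change the harvest schedule before you change the kit. MDP-derived dendritic cells (DCs) peak by about day 7, but GMP-derived DCs peak after the second week. Pooling day 8 wells would give you only the earliest few GMP-derived cells, and waiting until day 10 would still miss the main wave. Plan three weeks, and include MDP cultures of the same age.

1. Seed 500–1,000 progenitors with 50,000 congenic filler cells per well in 24- or 48-well plates. Use several independent mice or marrow pools, and allow extra MDP wells because you will also collect them past their peak.
2. Feed by swapping half the medium for fresh GM-CSF medium every three to four days.
3. Count spare wells on days 7, 14, 17 and 21. DC yield is live cells × donor fraction × DC fraction among donor cells. Follow this number, since purity can improve while yield drops.
4. Harvest MDP samples around day 7. Then harvest both lineages together in the third week, with days 16–21 as your planning window.
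5. Use gentle pipetting only, leaving adherent macrophages in the plate. Sort live, donor-marked, CD11c+ MHC II-high cells, keeping out macrophage-like cells and MHC II-intermediate precursors.
6. Check CD32b after confirming that your CD16/32 block does not mask it. Late GMP-derived DCs should be mostly positive and early MDP-derived DCs mostly negative.
7. Compare the two late samples to test ancestry, and compare early with late MDP samples to test culture age.

That last step determines what your gene list means. Comparing each lineage at its own peak mixes ancestry with time in culture. By day 21, MDP-derived DCs also express CD32b and have nearly the same transcriptome as GMP-derived DCs. Expect a short ancestry list, and do not use CD32b in place of the congenic marker.

These timings come from one laboratory working with GM-CSF-conditioned medium, so let your spare-well counts show where the peak falls in yours.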